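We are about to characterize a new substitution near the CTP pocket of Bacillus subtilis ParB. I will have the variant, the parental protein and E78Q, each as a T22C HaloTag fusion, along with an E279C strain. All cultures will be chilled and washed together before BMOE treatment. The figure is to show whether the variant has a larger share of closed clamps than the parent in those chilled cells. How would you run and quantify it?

Go ahead with gate cross-linking. It misleads when the dimer is taken as a measure of chromosome loading, because well-localized wild-type ParB barely cross-links in chilled cells, while hydrolysis mutants cross-link strongly even without strong parS sites. Your figure concerns closed clamps under one shared handling procedure, and that is what the assay reports.

1. Grow the strains under the same conditions, with independent cultures for replication. Chill and wash them side by side so that handling does not differ between alleles.
2. Treat the cells with 0.5 mM BMOE for 15 minutes on ice.
3. Quench the reaction, label the HaloTag and separate the proteins by SDS-PAGE.
4. Look at the E279C lane first. This C-terminal cysteine, in its own strain, is the positive control for the reaction. If it gives no clear dimer, fix the chemistry and repeat before interpreting any gate lane.
5. Measure the bands on an unsaturated image and subtract background. For each lane, divide the dimer signal by the total ParB signal. This ratio allows for differences in how much protein went into the lanes.
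6. Compare the variant with the parent across replicates. Expect a barely detectable dimer for the parent and a strong one for E78Q. A faint parental band beside a working E279C control is normal, because CTP hydrolysis keeps closed clamps rare in these cells.

In the legend, describe the quantity as the gate cross-linked fraction in chilled, washed cells, since it may not match the state during growth. You do not need ChIP or a parS deletion strain for this claim. If the variant's fraction is reproducibly higher than the parent's, report that it accumulates more closed clamps under these conditions.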